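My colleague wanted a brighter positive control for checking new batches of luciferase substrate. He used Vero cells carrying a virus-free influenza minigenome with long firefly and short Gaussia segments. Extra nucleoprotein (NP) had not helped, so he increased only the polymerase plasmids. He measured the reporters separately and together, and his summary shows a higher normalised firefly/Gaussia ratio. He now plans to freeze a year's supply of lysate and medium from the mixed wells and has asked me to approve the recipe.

Hold the large batch until he has tested polymerase and NP raised together and compared raw light output. A substrate control needs brightness, which his summary does not establish.

His ratio is R = (F together / G together) / (F alone / G alone), where F and G are firefly and Gaussia. If the firefly-only wells lose proportionally more signal than the mixed wells, R can improve although everything is dimmer. Extra polymerase without NP can have this effect. Dropping NP from consideration was also premature, because a supply that was adequate before may be inadequate now.

He should rerun four mixes at constant total DNA: the original, more NP, more polymerase and all four support plasmids scaled proportionally. Each needs single-reporter and mixed wells. He should then divide every reading by its original-mix counterpart and check it against background.

I would approve whichever recipe repeatedly increases raw firefly in mixed wells while retaining usable Gaussia. The joint increase is the best candidate, but evidence is thin and Vero cells may differ.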